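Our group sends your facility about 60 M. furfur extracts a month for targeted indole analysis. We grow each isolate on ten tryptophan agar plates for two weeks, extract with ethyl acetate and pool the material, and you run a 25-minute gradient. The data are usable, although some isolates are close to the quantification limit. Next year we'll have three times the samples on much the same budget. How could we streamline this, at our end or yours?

The biggest saving is probably a shorter run with a more sensitive readout, which then lets you grow fewer plates. We could trial an 8 to 10 minute gradient on a short UHPLC C18 column with scheduled MRM, checking that isomers such as indigo and indirubin still separate. That would fit 180 samples into little more than today's instrument time.

At your end, try two or three plates per isolate, reducing the final extract volume proportionally and adding an internal standard before extraction. Keep the two weeks, since harvesting earlier risks your weak producers. If your base is plain Tween 80 agar, which can understate some strains at low tryptophan, trial those isolates on peptone-free modified Dixon with tryptophan. A gain isn't certain, and we'd need medium blanks and a fresh baseline.

Before switching, compare both workflows on about ten isolates, including the weakest, checking recovery and ion suppression. Keep ten plates for any that fall below the quantification limit, and ask for batch pricing with submission in 96-well format.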